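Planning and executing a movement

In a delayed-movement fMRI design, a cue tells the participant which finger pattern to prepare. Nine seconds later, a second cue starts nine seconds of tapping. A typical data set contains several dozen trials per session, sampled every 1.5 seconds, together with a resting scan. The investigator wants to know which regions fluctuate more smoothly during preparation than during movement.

A single phase is too brief for estimating a Hurst exponent, H, so its repetitions must be joined. This operation generally raises H above that of the intact task run, sometimes by a few tenths, and brings it near that of segmented rest. Against the whole run, both preparation and tapping could seem unusually persistent through processing alone. Every series in the comparison must therefore be processed similarly.

For each region, take six volumes from every preparation cue and join them chronologically. Do the same for the tapping cues. Divide rest into six-volume pieces, shuffle the pieces, and match the total length. About 400 points is a workable size.

Next, apply detrended fluctuation analysis. Subtract the mean from each series and form its cumulative sum. Divide this into windows of s points, remove a fitted quadratic from each, and compute the root-mean-square residual F(s). Repeat for several window sizes and average F(s) across sessions for each region and condition. H is the slope of log F against log s, fitted over one range of small scales that is straight in every condition.

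Compare preparation, tapping and segmented rest region by region. Nearly equal global means can conceal large local differences.

As a check, shuffle individual time points, which should give H near 0.5. Shuffling whole segments can leave it high. The spectral exponent should roughly obey β = 2H − 1, although nonstationarity can distort it. Two further controls are sensible but untested. Refitting intact runs over the same scales shows how much the fitting range contributes, and cutting rest with the task's timing reproduces its order and gaps.

The cause of the rise is unconfirmed, and it may be absent in strongly engaged regions or with different timing, so measure it. Spliced H is a comparative index that includes neighbouring events. It cannot demonstrate long-range memory within nine seconds.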